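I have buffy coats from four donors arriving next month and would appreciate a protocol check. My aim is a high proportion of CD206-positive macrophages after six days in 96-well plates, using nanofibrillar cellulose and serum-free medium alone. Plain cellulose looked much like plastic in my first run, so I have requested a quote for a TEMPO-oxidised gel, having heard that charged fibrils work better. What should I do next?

Change the order to phosphorylated nanofibrils with about 0.84 mmol/g of phosphate. TEMPO oxidation introduces carboxylates, which would probably cost you half your positive cells even at comparable stiffness and substitution. Autoclave the 0.5% gel, work in one volume of 10× PBS per 19 volumes, and then add one volume of concentrated cells per 20. These small additions preserve about 0.45% solids. Plate 40–50 µL, top up to 200 µL with medium, and add 100 µL on day three. Published support is slim, so include unstimulated and M-CSF/IL-4 wells for each donor.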